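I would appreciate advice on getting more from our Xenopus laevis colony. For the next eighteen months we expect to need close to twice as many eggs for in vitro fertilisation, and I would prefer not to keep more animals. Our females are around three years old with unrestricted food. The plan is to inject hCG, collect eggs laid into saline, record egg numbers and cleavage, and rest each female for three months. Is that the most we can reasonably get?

You can get almost twice that. People tend to assume that an early repeat will give a poor clutch, but a rested female induced again a week later lays about as many eggs as she just did. Your animals and collection method suit this schedule.

First, have the additional procedure ethically approved. Tell the committee that corticosterone secretion goes up by about half after the first ovulation and about doubles after the second, returning to baseline before the next cycle.

Then give 500 U hCG, collect into saline, and repeat with 500 U seven days later. Follow this with the whole three-month rest. Over eighteen months you should not see depletion or reduced weight gain. Keep the feeding and collection as they are, since I could not promise the same with restricted food or squeezing.

The thing to watch is cleavage. In the second clutch, the proportion that cleaves is on average about a third lower than in the first week. I would not assume that re-induction does this, as sperm, day-to-day differences or luck might. Nor can I say how large the gap is where fertilisation is normally very good.

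To find out for your colony, induce several rested females on the day that you re-induce several others. Fertilise everything with one sperm preparation, keep each clutch separate, and compare egg counts and cleavage. Repeat over several sessions, because clutches vary widely.

If the second clutches cleave less well, start by inseminating three eggs for every two you would normally use. Spread these across several females, look at cleavage early, and fertilise more when it is low. That is a sensible response whatever the cause, though its success is unconfirmed.

Move to two inductions per cycle. Use your normal egg numbers if the clutches match, and budget from your measured ratio if they consistently do not.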